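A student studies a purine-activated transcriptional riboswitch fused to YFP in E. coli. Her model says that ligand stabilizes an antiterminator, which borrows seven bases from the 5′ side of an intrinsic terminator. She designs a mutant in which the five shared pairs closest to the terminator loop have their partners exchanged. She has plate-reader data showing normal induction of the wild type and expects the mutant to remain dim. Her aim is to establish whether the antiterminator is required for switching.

**1. If the mutant glows with and without ligand, is her model refuted?**

No. Her prediction assumes that a complementary hairpin with the same GC content and U-tract will terminate as before. Yet flipping just four pairs at the loop end can let polymerase through. The switch would then be on even though the antiterminator had been destroyed as intended. Stacking, folding speed and misfolding are possible explanations, but none is established, and calculated stability cannot exclude the damage.

**2. What should she build and measure?**

She should locate the seven terminator pairs involved in the overlap and flip them cumulatively, one additional pair per construct, in separate series from each end. Single steps matter because only two or three flips may break the antiterminator while sparing the terminator.

Above all, each mutant and the wild type need a companion reporter with the aptamer and upstream antiterminator strand deleted. This isolates the terminator's own performance. A broken U-tract would merely show that termination can be abolished.

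She then measures the intact switches with and without ligand, plus companion fluorescence (F), cells without YFP (B), and a matched reporter lacking any terminator (C):

Readthrough = (F − B)/(C − B).

A mutant is usable when its readthrough resembles the wild type's, judged against variation among replicates and the span between off and on.

**3. How does she reach a conclusion?**

Constant dimness with a normal companion indicates lost antitermination. Brightness with a leaky companion indicates terminator damage and does not count against her model. Brightness with a normal companion points toward an unplanned structure involving upstream bases.

She should rest her claim on the fewest flips that hold the switch off, checking that the two series tell the same story. Because the suggested counts come from only one terminator, her companions must define her own window. If there is none, she can mutate the antiterminator's upstream strand wherever the aptamer tolerates changes.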